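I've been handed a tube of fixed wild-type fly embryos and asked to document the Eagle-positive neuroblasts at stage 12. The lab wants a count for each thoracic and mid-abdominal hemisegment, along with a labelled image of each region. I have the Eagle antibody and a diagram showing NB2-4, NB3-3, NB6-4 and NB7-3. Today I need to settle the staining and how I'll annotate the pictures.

That diagram will serve for the abdomen, provided I count the NB6-4 glioblast, but I should expect five cells in the thorax. Copying its labels would also put "NB3-3" on the wrong cell, because an extra, Msh-positive neuroblast, the proposed NB3-4, fills that spot. So I need Msh in the stain, plus Engrailed to set aside the posterior pair. My thoracic NB3-3 arrow goes on the Msh-negative cell just lateral to the extra one. The evidence here is still slim, so I'll note how many hemisegments actually show five.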